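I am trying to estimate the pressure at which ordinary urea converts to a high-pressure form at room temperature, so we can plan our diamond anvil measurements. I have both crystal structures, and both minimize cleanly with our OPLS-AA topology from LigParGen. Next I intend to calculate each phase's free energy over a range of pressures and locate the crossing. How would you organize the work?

Your topology's origin matters: LigParGen derives its own charges, so you are effectively not using tabulated OPLS-AA. They are much stronger for urea and probably explain why its ambient crystal turns dense and amorphous. Beyond shifting your crossing, that would remove one of the phases being compared. The evidence comes from short runs, so check directly.

1. Compare charges with the tabulated set, and include that model throughout.
2. Before any free energies, run roughly 5 × 5 × 5 cells of each form for at least 10 ns at 300 K and ambient pressure, with independently adjusting axes. Repeat warmer to uncover trapping.
3. Examine molecular order. Frozen disorder in the ambient form disqualifies the model, however good its minimized cell or cohesive energy. The high-pressure start may reach a different crystal, which does not rescue it.
4. Screen aqueous solutions for excessive density, altered pair structure and slow diffusion, keeping one water model.

Then compute the crossing with a passing model, verifying each phase's identity at every pressure.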